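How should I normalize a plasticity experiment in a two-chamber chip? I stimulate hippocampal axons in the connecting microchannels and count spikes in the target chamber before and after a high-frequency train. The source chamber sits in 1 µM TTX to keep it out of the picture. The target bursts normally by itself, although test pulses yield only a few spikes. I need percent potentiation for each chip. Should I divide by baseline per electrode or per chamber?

Repair the baseline before dividing by it. TTX is probably reaching the axons you stimulate, which can remove most evoked responses even against a counterflow. Normal spontaneous bursting cannot rule this out.

Replace it with CPP and CNQX, 50 µM each, in the source chamber. These suppress synaptically driven bursts while sparing conduction. Keep the target's fluid about 2 mm higher and wait 20 minutes. Before inducing plasticity, confirm that source responses vanish and target responses stay near their drug-free level, since leaked antagonists could also impair potentiation. Then normalize each chamber to this new baseline.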